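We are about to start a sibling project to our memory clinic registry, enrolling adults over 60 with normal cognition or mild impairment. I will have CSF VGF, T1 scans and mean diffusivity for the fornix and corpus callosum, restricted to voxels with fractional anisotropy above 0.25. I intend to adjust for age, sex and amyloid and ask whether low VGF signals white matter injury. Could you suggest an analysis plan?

Run your regression with and without ventricular size. VGF's associations with diffusivity weaken and generally lose significance when it is included, and neither your voxel restriction nor amyloid adjustment will reveal this. Regress total ventricular volume on intracranial volume and use the standardized residual as the extra covariate, keeping the sample identical. Whether adjustment strips out dilution and voxel contamination or real neurodegeneration is unsettled. Report both coefficients with confidence intervals, and if the adjusted one shrinks and its interval covers zero, state that the association cannot be separated from ventricular enlargement.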